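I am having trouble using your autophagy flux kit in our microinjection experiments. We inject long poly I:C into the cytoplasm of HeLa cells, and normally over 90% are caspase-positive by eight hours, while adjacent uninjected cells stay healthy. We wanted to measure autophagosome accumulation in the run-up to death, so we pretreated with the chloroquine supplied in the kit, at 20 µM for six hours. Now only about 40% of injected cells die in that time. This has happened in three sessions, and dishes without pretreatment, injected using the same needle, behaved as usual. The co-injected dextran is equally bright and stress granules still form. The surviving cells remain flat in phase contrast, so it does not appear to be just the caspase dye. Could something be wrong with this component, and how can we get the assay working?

The chloroquine is probably working properly and inhibiting the death itself. It neutralises endolysosomes, blocking both autophagic degradation and dsRNA signalling through TLR3. In HeLa, even injected poly I:C needs endosomal signalling for full, rapid killing. PKR makes that signal lethal by arresting translation and depleting the caspase-8 inhibitor cFLIP. Your stress granules and remaining deaths fit PKR acting alone, and healthy neighbours do not exclude endosomal sensing inside injected cells. Injected RNA might reach TLR3 through autophagy, although both route and receptor need testing.

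1. To measure flux, omit the pretreatment and add chloroquine to parallel dishes for only the final two hours before each time point, alongside untreated controls. If that still protects, use an mCherry-GFP-LC3 reporter, which needs no inhibitor.
2. To check the cause, try 100 nM bafilomycin A1 an hour before injection. Similar protection implicates acidification rather than a faulty component. TLR3 or TRIF knockout would then test the pathway.
3. Follow survivors to 24 hours to distinguish delayed death from rescue, as either could be worth pursuing.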